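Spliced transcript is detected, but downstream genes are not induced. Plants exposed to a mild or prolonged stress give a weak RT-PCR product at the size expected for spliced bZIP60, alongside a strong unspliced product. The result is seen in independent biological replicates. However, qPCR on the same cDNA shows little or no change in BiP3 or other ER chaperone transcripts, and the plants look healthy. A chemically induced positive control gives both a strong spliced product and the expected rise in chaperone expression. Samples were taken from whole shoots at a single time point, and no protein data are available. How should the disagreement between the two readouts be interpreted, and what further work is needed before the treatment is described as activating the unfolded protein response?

The weak product may not be spliced transcript. PCR across the bZIP60 splice site can make a little spliced-size product from unspliced template, probably because of its double hairpin. This would recur in every replicate and escape no-RT and water controls. Alternatively, splicing may be real but too weak or too localised to raise chaperone transcripts across a whole shoot, or a single harvest may have missed a transient chaperone peak. The positive control shows that both assays work for a strong response.

Start by amplifying the existing cDNA alongside genomic DNA, which has no spliced copies, using matched unspliced input and identical conditions. If the weak product is no stronger than in genomic DNA, report no splicing detected above background. Otherwise, sequence it to confirm the junction, then measure spliced and total bZIP60 by qPCR against time-matched untreated plants, checking specificity on genomic DNA. If the spliced fraction is no higher, there is no evidence of induction.

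If it is higher, sample at about 0, 1, 3, 6 and 24 hours and the original endpoint, separating young and mature leaves. Measure BiP3 alongside other targets such as ERdj3A, PDIs and calnexin. Include ire1a ire1b and bzip60 mutants, if available, to test whether any induction depends on this pathway. Protein data would help but are not essential.

Describe the treatment as activating the unfolded protein response only once increased splicing above background is accompanied by target induction. If splicing rises alone, report increased bZIP60 splicing without detectable downstream induction. Healthy-looking plants are compatible with either outcome.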